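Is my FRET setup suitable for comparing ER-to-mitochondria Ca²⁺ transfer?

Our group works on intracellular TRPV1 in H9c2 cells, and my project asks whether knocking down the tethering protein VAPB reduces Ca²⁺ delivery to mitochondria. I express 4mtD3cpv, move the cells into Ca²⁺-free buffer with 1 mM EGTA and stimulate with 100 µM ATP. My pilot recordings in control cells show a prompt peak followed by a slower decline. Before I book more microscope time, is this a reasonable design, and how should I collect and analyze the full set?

Yes, carry on with 4mtD3cpv. The time to worry about it is when Ca²⁺ trickles out of the ER, as it can when resiniferatoxin opens intracellular TRPV1. SERCA pumps much of that back, and the matrix may move so little from its resting 0.1 µM that you need mito-R-GECO1 to see anything.

Your stimulus is ATP, which opens IP₃ receptors and delivers a rapid, substantial release. With a Kd near 0.6 µM, 4mtD3cpv suits such transients, and its ratio reduces artifacts from movement and expression level. I would proceed as follows.

1. Prepare knockdown and nontargeting control cells together, verify the knockdown, and transfect the sensor 48 hours before imaging.
2. Keep temperature and acquisition settings identical. Give every coverslip the same short time in EGTA, because stores gradually run down.
3. Excite the cyan donor and collect donor and FRET emission every second or two. Record a minute of baseline, add 100 µM ATP and follow the recovery. Include vehicle additions on separate coverslips.
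4. End with ionomycin in Ca²⁺-containing buffer to find the sensor's ceiling. If your ATP peaks approach it, you need a lower-affinity probe.
5. Remove background from each channel and calculate R as FRET emission divided by donor emission. For every cell, report the resting ratio R₀ and the peak (R − R₀)/R₀. Also count the fraction responding.
6. Average within each independent transfection and use those averages to compare the groups.
7. Measure the cytosolic or ER response to ATP in sister cells, and check mitochondrial membrane potential. Either weaker release or depolarization could shrink the matrix peak.

If those controls match and the knockdown peak is smaller, you can read it in the ordinary way, as less efficient transfer to mitochondria.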